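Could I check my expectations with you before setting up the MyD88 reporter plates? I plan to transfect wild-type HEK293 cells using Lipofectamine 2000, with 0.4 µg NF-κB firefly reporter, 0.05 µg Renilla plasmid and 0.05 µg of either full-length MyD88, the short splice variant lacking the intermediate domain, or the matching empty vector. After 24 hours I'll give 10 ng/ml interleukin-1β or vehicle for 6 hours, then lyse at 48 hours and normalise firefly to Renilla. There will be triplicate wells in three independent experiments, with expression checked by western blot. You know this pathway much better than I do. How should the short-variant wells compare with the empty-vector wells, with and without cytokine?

Without cytokine, the short-variant wells should sit at or slightly below empty vector. With interleukin-1β, empty vector should rise clearly, and the short variant should rise much less.

Your cells have their own receptor and MyD88, so the empty-vector wells can respond. The short form keeps the TIR domain and can join the receptor complex, but without the intermediate domain it fails to recruit IRAK4 productively. It therefore competes with endogenous MyD88. Full-length MyD88 should do the opposite, activating the reporter even with vehicle.

Could a lower signal just mean burdened cells or poorer reporter delivery? That would need the short construct to do something substantial that the matched vector doesn't. It's only 0.05 µg, a tenth of the DNA, and every well gets the same total. Changes in delivery or cell number affect Renilla too and largely divide out, while full-length MyD88 carries a similar expression load. Cytokine and vehicle wells also share the same construct, so I'd read reduced fold induction as inhibition of the pathway.

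For the schedule, I'd put the six-hour treatment at 42 to 48 hours, since firefly signal would fade between a pulse ending at 30 hours and lysis. Then average the triplicates and compare fold induction across your three experiments. Expect a blunted response, with its depth depending on how much short form the cells make.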